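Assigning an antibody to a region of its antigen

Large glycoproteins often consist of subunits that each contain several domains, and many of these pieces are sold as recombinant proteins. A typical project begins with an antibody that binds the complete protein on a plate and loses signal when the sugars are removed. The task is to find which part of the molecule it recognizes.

The usual approach subdivides only the subunits that bind, which can discard the correct domain. A subunit may give no signal while a domain inside it binds strongly, even when the same cell line made both. The frequency of this is unknown, so assay every domain alongside the subunits and whole protein.

A positive domain is only a lead, since it may offer glycans that the antibody does not need in the complete molecule. Eliminate each of its glycosylation sites in turn, complex-type sites included, then retest the mutations that weaken binding, separately and combined, in the intact antigen.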